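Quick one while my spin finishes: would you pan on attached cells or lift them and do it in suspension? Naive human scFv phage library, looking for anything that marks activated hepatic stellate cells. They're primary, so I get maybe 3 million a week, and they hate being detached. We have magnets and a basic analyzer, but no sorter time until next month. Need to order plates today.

Pan on attached cells. Lifting costs you cells and can strip epitopes, and phage panning needs no sorter. Order standard tissue culture treated six-well plates for selection and 96-well plates for screening, with collagen I coating only if you normally use it.

Use about a million activated cells for round one and 300,000 to 500,000 thereafter. Block 10¹² phage in PBS with calcium, magnesium and 2% BSA, preadsorb on an empty serum-treated well, then incubate on the cells for one to two hours at 4°C. Wash gently five times, rising to ten in later rounds, and check that the monolayer survives. Elute for ten minutes with 0.1 M glycine at pH 2.2 and neutralize, or use trypsin if your library is designed for it. Plan on three rounds.

From round two, deplete first. Quiescent stellate cells are ideal but activate on plastic within days, so use a hepatocyte or endothelial line and save any fresh cells for checking specificity.

Screen by phage ELISA on attached cells, then confirm on fibrotic and normal liver sections, since culture activation only partly mimics disease. I'd switch to suspension, lifting with Accutase, only if the monolayers wash off or plastic binders keep dominating.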